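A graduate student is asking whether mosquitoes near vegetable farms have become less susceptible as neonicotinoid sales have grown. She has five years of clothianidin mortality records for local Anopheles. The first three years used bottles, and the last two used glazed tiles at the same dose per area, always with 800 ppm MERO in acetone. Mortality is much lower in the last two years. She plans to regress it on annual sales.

**1. Can the regression answer her question?**

It cannot do so yet, because the decline coincides with the change of surface. Doses transfer roughly by area for insecticides in plain acetone, but those requiring MERO can be one to two orders of magnitude weaker on tiles, or more. That alone could explain the decline.

**2. Can she correct the tile years with a multiplier?**

No. The gap is poorly characterised and depends strongly on MERO concentration. She should analyse the formats separately, try a susceptible colony on the existing tile recipe, and test today's field population in the original bottle assay with susceptible controls. Colony survival on tiles implicates the assay, while the bottles provide a comparable recent measurement.

**3. How can future tile records become useful?**

She should first fix MERO, starting at 2000 ppm with adjuvant-only controls. She should then test susceptible mosquitoes from 500 down to about 0.006 mg/m² in fivefold steps, refine the transition on independent batches, and provisionally screen at twice the 99.9% lethal dose under unchanged conditions. Claims of resistance should still rest on standard assays.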